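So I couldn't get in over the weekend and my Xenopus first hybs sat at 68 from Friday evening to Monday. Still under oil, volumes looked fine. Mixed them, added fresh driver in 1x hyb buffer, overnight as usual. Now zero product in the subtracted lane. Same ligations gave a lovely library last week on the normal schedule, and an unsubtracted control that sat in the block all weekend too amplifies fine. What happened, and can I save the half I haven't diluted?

Most likely the first hybs annealed too far, and the remaining half is worth trying to save. Over the weekend, single-stranded tester became too scarce to form enough of the mixed-adaptor duplexes that amplify exponentially. Fresh driver in the same buffer can't fix that, but extra PEG can restart annealing by concentrating the remaining strands. Your control acquired both adaptors during ligation, so it amplifies regardless, which also argues against serious heat damage.

Split what's left, still undiluted and under oil. Bring one portion to 15% PEG 8000 (a quarter volume of 55% stock if it's at 5% now) and give it 24 hours at 68 °C without melting. This should preserve the normalization, though recovery this late isn't certain.

As a fallback, heat the other at 98 °C for 90 seconds and reanneal overnight at 68 °C, letting both adaptor populations pair afresh while the driver still competes. Dilute both as usual, do the fill-in at 75 °C for 5 minutes before any denaturation, and run both PCRs.

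Alongside them, run the failed dilution and last week's successful one. A smear returning only after PEG or melting supports overannealing. If last week's also fails, check the fill-in and PCR reagents.

Melting loses much of the normalization, so expect more abundant transcripts and background there. Check depletion of ODC or EF1α before cloning either. For a library comparable to last week's, repeat from your ligations with an 8 hour first hyb. I'd start that in parallel, since it only costs two days.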